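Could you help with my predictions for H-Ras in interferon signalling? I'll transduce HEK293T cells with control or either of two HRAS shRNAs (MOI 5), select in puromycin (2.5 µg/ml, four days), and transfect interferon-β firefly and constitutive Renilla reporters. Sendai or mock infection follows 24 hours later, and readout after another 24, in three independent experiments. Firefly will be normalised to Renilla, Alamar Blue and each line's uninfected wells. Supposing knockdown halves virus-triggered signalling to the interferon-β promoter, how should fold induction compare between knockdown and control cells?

Let's write fold induction as normalised firefly in infected wells divided by normalised firefly in the same line's mock wells. Anything that scales both equally drops out.

H-Ras regulates growth, so we should ask whether knockdown could leave fewer or less productive cells and exaggerate the defect. If a knockdown line had 30% fewer cells or made 30% less luciferase, its infected and mock wells would share that loss. Renilla also tracks transfection and general expression, while Alamar Blue would reveal a substantial loss of metabolically active cells. To distort the answer, slower growth would have to impair inducible expression selectively while sparing constitutive expression. A large effect of that kind is unlikely in HEK293T cells, which retain K-Ras and N-Ras and whose cycling is strongly driven by viral oncoproteins.

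We might also wonder whether the vector or hairpins prime interferon signalling and shift the baseline. However, the control line undergoes the same transduction and selection, several days pass before infection, and these cells sense incoming lentivirus poorly. A sequence-specific effect would be unlikely to recur with both hairpins.

We should therefore expect both knockdown lines to show about half the control's fold induction. For illustration, a 40-fold control response would become roughly 20-fold. Strictly, if only the virus-triggered increment is halved and basal activity stays constant, a control value of F becomes 1 + (F − 1)/2, a distinction that matters only when induction is weak.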